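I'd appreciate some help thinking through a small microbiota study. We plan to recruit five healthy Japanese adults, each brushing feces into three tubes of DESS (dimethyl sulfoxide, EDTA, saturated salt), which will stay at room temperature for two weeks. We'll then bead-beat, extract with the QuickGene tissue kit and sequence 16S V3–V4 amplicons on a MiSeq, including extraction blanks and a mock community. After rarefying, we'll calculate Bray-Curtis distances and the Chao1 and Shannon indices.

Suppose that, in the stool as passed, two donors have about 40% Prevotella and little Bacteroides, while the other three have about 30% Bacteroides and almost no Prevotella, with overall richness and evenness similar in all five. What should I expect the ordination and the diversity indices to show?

The main thing to weigh is whether two weeks at room temperature could reshape the communities through growth or DNA decay. DESS works against both: saturated salt suppresses growth, EDTA binds the metals that nucleases need, and DMSO helps the solution penetrate. A small brushed sample, fully immersed, is well suited to it, and a V3–V4 amplicon of about 460 bases tolerates considerable fragmentation. To hide your contrast, storage would have to nearly eliminate the dominant genera or produce a large shared bloom. Shifts of a few percentage points are much more likely.

Extraction and amplification could also favour some taxa over others. However, Prevotella and Bacteroides both lyse easily and are well covered by standard primers, and bead-beating helps recover the tougher Gram-positive organisms. Your percentages may move somewhat, but that will not turn one community type into the other, and the mock community will reveal any gross bias.

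You should expect the Bray-Curtis ordination to separate the two Prevotella donors from the three Bacteroides donors, most likely along the first axis, with each person's three tubes clustered closely. As rough estimates, distances will be 0.05 to 0.2 between tubes from one donor and 0.6 to 0.9 between the two community types at sequence-variant level. Donors of the same type should still be distinguishable, because their other taxa differ.

Chao1 and Shannon should be broadly similar across all five people, with no consistent split between the types. They reflect richness and evenness regardless of which organisms are present, so similar values are fully compatible with a clear separation in the ordination. Chao1 may vary more between tubes because it depends on rare reads, and it will approach observed richness if your denoising removes singletons.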